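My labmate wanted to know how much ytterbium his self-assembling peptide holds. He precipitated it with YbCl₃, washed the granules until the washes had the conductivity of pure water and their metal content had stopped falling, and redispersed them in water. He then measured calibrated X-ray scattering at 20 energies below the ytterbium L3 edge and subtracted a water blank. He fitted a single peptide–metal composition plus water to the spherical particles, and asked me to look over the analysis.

The usual homogeneous-sphere fit treats every ytterbium ion in a particle as bound, and its flaw is that any unbound salt in the particle gets counted too. For aggregates sitting in excess lanthanide chloride, this can inflate the answer about tenfold despite a matched blank. The remedy there is to add a peptide-free salt phase and read the stoichiometry from the peptide phase alone.

These granules, however, were washed until no more salt came out, and were measured in water. The metal that remains is the retained metal he wants to count, so his model is appropriate. An extra phase would only add parameters that the scattering cannot separate.

He should go ahead with the simultaneous fit of the nonresonant, cross and resonant terms, and report x = n_Yb/n_peptide, the ratio of the two number densities. He should keep the complex's mass density plausible and say how much x depends on it. As a routine check, he can measure ytterbium by ICP-OES and peptide by ultraviolet absorbance in the same suspension.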